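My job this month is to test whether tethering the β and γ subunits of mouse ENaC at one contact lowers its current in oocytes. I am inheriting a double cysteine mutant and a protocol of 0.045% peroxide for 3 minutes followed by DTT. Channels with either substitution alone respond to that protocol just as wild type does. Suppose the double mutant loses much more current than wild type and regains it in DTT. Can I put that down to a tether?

What else would produce extra inhibition? In oocytes, some ENaC channels with just one engineered cysteine lose substantially more current to peroxide than wild type does, and DTT fails to bring it back. A double mutant containing such a cysteine can look crosslinked when it isn't. That is when peroxide is the wrong reagent.

My pair doesn't fit that description. Each substitution on its own behaves like wild type, in the same channel and cells and under the same exposure. Whatever chemistry makes certain sites sensitive, it isn't costing any current at these two. An excess loss in the double mutant would therefore depend on having both cysteines, and recovery in DTT is what I'd expect from a disulfide between them.

So I'll use the protocol as it stands. I'll get a steady baseline at −100 mV, give the peroxide, wash for 1 minute, apply fresh 10 mM DTT for 2 minutes and finish with 10 µM amiloride. Then I'll compare after/before ratios of amiloride-sensitive current and attribute the extra, reversible loss to the crosslink.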